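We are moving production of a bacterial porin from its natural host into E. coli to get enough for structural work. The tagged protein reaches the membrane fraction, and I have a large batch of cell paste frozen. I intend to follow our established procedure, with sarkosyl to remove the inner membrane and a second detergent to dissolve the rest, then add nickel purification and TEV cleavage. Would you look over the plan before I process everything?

Keep most of the batch out of sarkosyl until you have run a pilot. In E. coli, that step can strand a porin in the pellet despite working in the natural host, and changing the second detergent may not rescue it. The evidence is narrow and the mechanism unknown, so check your own protein.

1. Suspend small portions of total membranes in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl. Give half of them your sarkosyl treatment.
2. Extract both sets overnight at 4 °C with your usual detergent, 5% Elugent or 1% SB3-14.
3. Centrifuge at 100,000 × g for one hour. Blot equivalent shares of every fraction, including the sarkosyl supernatant.
4. Try TEV in each detergent, because SB3-14 can extract well yet prevent cleavage.

Keep your established route if recovery is good. If direct extraction does better, scale that up. Nickel capture, a second nickel pass after cleavage, and gel filtration will remove the inner membrane proteins. Confirm folding at the end from oligomeric state and a mobility shift on boiling.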